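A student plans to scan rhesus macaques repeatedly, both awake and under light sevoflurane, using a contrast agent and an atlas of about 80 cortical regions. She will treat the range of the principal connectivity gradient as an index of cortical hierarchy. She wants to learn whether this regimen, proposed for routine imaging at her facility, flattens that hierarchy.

Gradient ranges arise by keeping each region's strongest connections, scoring similarity between regions with a kernel, embedding those scores, and subtracting the lowest principal coordinate from the highest.

**Why could BrainSpace's MATLAB defaults mislead her?**
In such macaque data, normalized angle at 10% density misses the narrowing under light sevoflurane. A cosine kernel detects it. Raising density reveals light propofol and deep sevoflurane but still misses her condition, and adjusting alpha alters no conclusions.

**What would justify calling cosine more sensitive?**
She should calculate (awake range − anaesthetised range) / within-animal scan-to-scan standard deviation for each setting. Cosine's effects must be consistently larger, in the same direction, in scans with low motion and well-connected graphs. Significance alone could reflect noise around the threshold. Without that support, she can say only that the answer varies with the pipeline.

**What should her protocol specify?**
It should fix alpha at 0.5 and promise results for cosine at 10% and normalized angle at 10%, 50% and 90%. Since light sevoflurane is her target, she should name cosine as primary before scanning begins.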